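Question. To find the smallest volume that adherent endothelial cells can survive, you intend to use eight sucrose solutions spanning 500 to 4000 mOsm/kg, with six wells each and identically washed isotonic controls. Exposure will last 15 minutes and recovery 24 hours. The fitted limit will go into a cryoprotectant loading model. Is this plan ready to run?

Model answer. Not as it stands, because every dose comes from a single agent, while the conclusion concerns an effect that many agents produce. Such a design mixes the general effect with the agent's peculiarities, however many replicates it has. Any injury peculiar to sucrose would be recorded as injury from lost volume, giving the model too strict a constraint.

Using sugar does not guarantee a pure test of volume. In these monolayers it can be more damaging than nominally equal NaCl, though the cause is unknown and published experience is mixed. Check your own cells with eight matching NaCl solutions. Weigh additions per kilogram of water in the isotonic buffer: 1500 mOsm/kg takes about 375 g sucrose or 38 g NaCl. Expose both series together, select an osmolality that both leave essentially harmless, and divide isotonic osmolality by it to obtain the minimum relative osmotically active volume.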